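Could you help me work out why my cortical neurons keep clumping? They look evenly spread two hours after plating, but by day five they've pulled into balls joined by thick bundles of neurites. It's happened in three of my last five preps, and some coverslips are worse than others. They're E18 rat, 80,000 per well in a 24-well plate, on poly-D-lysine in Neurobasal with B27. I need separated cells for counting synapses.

The likeliest cause is a weak or patchy poly-D-lysine coating. Even spreading at two hours argues against poor dissociation, and balls joined by cables are what you get when neurons grip each other better than the glass. Variation between coverslips points the same way.

I'd clean the coverslips in 1 M HCl at 55°C for at least four hours, rinse thoroughly in water, then sterilise in ethanol and dry them separately. Coat overnight with fresh PDL at 0.1 mg/mL in 0.1 M borate buffer, pH 8.5, making sure none float. Check that the PDL is at least 70 kDa, since shorter chains hold less well. Wash three times with sterile water, because free PDL is toxic, and use them within a day or two. If the coating solution beads up, the glass needs more cleaning.

The next suspect is stress from the medium, especially if you see debris or worse clumping in the outer wells. Fill those wells and the gaps with sterile water, change no more than half the medium once or twice a week, and check whether the bad preps shared a B27 lot. Glial overgrowth is less likely this early, but if the clumps sit on islands of flat cells, add 1 µM AraC around day three.

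To tell these apart, split your next prep between your current coverslips, the newly cleaned and coated ones, and freshly coated plastic. If only the current coverslips clump, you've solved it. If both sets of glass clump, change coverslip supplier, and if everything does, try new PDL and B27. Should adhesion remain marginal, add 5 µg/mL laminin over the PDL or switch to polyethyleneimine.

Your 80,000 per well is reasonable for survival but crowded for synapse counting, so include some wells at 30,000 to 40,000. If those struggle before day 14 to 21, use glia-conditioned medium, or keep the higher density and sparsely label with GFP to follow individual dendrites.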